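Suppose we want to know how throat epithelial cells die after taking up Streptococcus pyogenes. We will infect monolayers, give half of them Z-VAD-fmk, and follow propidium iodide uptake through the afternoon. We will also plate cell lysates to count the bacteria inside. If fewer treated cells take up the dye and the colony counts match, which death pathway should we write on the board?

An infected culture contains the proteases of two organisms, and an inhibitor may act on either set. You know Z-VAD-fmk as a caspase inhibitor. It also inhibits purified staphopain A, an enzyme from Staphylococcus aureus that speeds the death of epithelial cells harbouring that bacterium. We don't know that anything similar happens during streptococcal infection, but S. pyogenes secretes a cysteine protease too, so we have reason to check.

You may object that the counts would match. Counts tell you how many bacteria are alive, and they leave enzyme activity unmeasured. S. aureus lacking staphopain A can reach ordinary numbers in HeLa cells while killing far fewer of them early on.

So ask the question without the drug. Try infecting normal and caspase-deficient throat cells, and see whether the deficient ones die less. That would show a need for the caspase. A bright caspase reporter would not, since an enzyme can be active in a cell that would have died anyway.

For the experiment we have planned today, we write "Z-VAD-fmk-sensitive death" on the board.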